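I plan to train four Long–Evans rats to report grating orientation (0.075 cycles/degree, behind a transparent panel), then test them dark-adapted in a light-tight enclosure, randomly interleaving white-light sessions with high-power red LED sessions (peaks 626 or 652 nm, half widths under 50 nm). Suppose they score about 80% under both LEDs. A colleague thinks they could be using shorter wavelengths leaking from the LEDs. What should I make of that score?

My first thought is that rat rods and green cones peak near 500 and 510 nm, so a faint short-wavelength leak could count for far more than its power suggests. But pigment absorption has no sharp cutoff. At 626–652 nm, I would roughly estimate rod sensitivity at a few thousandths to a ten-thousandth of its peak. A high-power LED can easily make up that deficit for a dark-adapted animal viewing such a coarse grating.

How large would the leak have to be? To dominate, green emission would need to exceed roughly those same fractions of the red output. Direct-emitting red LEDs have no blue pump or phosphor, and their output drops steeply above the bandgap energy. Through the yellow and green, it falls faster than pigment sensitivity rises. Weighting the spectrum by rat sensitivity therefore shifts the effective light somewhat shorter, giving an orange-red contribution from the 626 nm LED, but leaves it essentially red at 652 nm. Even removing that short flank should leave ample light to see by.

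I also wonder about nonvisual cues, but the panel prevents whisker contact, and the enclosure excludes room light.

I would read 80%, against 50% chance in a two-choice task, as real form vision under red light, most likely through the long-wavelength tails of the ordinary pigments. Leakage is an unlikely explanation, especially with equal performance at 652 nm. The score doesn't imply that rats see red as a distinct colour, but it does mean this lighting isn't darkness to them.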